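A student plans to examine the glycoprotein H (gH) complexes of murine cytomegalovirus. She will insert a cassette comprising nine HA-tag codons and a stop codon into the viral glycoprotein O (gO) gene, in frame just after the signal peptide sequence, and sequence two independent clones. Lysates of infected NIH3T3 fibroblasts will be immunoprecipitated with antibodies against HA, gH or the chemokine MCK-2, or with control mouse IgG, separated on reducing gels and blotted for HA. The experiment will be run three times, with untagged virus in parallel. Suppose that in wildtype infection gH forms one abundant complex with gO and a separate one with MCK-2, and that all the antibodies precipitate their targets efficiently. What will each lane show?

I'll follow the tag from the ribosome. Translation makes the gO signal peptide, then nine HA residues, and then reaches the cassette's stop codon. The rest of gO is never made. At most, signal cleavage leaves a peptide of roughly 1 kDa with no gH-binding region. It would be degraded or secreted, and any captured by anti-HA would run off an ordinary gel. Stop-codon readthrough should be far too rare to supply a convincing band.

I might worry that the insertion disturbs an overlapping gene or slows growth, but that would only affect yield. Even with equal infection there is no tagged gO. This virus is effectively a gO knockout, likely to release little infectious virus, and both clones will share that defect.

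So I expect no specific HA band in the input or in the HA, gH, MCK-2 or control IgG precipitates, with either virus, in all three runs. Antibody chains near 50 and 25 kDa may appear if the secondary recognises them. The gH and MCK-2 antibodies will still recover their complex, but an HA blot cannot see it. She should rebuild without the stop, or tag the C terminus. Then gO-HA should appear in the HA and gH lanes only.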